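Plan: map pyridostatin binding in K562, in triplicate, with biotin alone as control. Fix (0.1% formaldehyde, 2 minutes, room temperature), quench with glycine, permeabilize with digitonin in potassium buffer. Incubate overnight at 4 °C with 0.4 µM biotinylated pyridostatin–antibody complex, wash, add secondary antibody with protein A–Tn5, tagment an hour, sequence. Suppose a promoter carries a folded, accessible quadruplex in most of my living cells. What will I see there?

The expected result is a peak at that promoter. Pyridostatin binds the folded quadruplex, the attached antibody recruits the secondary antibody and protein A–Tn5, and the transposase inserts adapters into the accessible DNA nearby. A site present in most cells should contribute plenty of fragments to each library.

The step that might undo this is fixation, since the probe meets the DNA only after formaldehyde has acted. To erase the peak, crosslinking would have to unfold or cover this quadruplex in most cells. To manufacture one, it would have to make the same sequence fold in many cells where it had been unfolded.

Neither is likely at 0.1% for two minutes. That is a tenth of the concentration and about a fifth of the time used for ordinary chromatin immunoprecipitation, so roughly a fiftieth of the exposure, and glycine then quenches it. Formaldehyde reacts with exposed amino and imino groups, whereas those of the guanines in a tetrad are largely tied up in hydrogen bonds. Sparse crosslinks mostly hold existing protein contacts in place, and this site is accessible to begin with. An occasional copy might be masked, which would only trim the peak height. The potassium buffer and cold incubation also favor keeping the structure folded, and 0.4 µM probe overnight gives ample opportunity to bind.

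In the tracks, I should look for a local pileup, roughly a few hundred base pairs wide, over or immediately beside the quadruplex motif. Biotin alone may give a little signal from Tn5 cutting open chromatin, but it should be much lower. The peak will locate the site to that neighborhood, with its height serving as a relative measure of binding.

The straightforward reading holds: this promoter should show a clear pyridostatin peak, reproduced across the three replicates and enriched over the biotin control.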